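Staining for the protein TEX14 is meant to count the bridges joining germ cells in fetal mouse ovaries. But bridges acquire TEX14 gradually, so about half are missed at early stages, and maturation masquerades as rising connectivity. An earlier marker, RacGAP, reveals them. A marker for one state makes a poor census of all states.

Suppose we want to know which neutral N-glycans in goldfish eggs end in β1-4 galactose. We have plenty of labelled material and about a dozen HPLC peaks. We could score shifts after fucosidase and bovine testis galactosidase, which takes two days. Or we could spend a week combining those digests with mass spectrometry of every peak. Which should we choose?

The quicker route rests on a single kind of recognition, and anything unrecognised becomes a zero. Cleavage is our TEX14 stain, so galactose in an unusual setting could be written off.

We have grounds for suspicion. In zebrafish eggs, the galactose of a Lewis x antenna can bear another, linked β1-4. The bovine enzyme fails on it, and α1-3,4 fucosidase is blocked too. There, no shift cannot mean no terminal galactose, even with ordinary controls working. Whether goldfish do likewise needs checking, so spend the week. Count hexoses beyond the three core mannoses and one galactose per antenna, and fragment any glycan with a surplus. Unlike a second stain, mass only identifies candidates, because it cannot give linkage. Settle that with authentic standards or with methylation analysis and NMR.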